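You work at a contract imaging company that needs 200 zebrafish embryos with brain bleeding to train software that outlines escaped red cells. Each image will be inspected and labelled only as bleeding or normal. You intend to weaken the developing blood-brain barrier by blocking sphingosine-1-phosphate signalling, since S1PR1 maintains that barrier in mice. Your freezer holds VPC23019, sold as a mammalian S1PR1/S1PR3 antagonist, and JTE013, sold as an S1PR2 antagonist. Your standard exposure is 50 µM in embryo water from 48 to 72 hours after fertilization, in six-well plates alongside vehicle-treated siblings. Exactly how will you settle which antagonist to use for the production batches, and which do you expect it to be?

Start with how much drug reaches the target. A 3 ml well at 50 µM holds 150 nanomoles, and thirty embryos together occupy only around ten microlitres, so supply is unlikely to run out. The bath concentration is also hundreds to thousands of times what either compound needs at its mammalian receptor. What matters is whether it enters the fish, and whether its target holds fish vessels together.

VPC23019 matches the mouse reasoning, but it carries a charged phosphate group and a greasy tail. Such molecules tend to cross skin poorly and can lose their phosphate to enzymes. What if only a small fraction gets in intact? With that excess in the bath and a full day of exposure, it could still be enough, so the chemistry is no reason to abandon it. Switching to JTE013 would mean aiming at a receptor that tends to loosen endothelial junctions in mammals, and blocking that gives little reason to expect a bleed.

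VPC23019 might also block a different set of receptors in fish. That costs you nothing, because the labels say only bleeding or normal, and every image is inspected. There is no receptor claim to validate.

The mouse argument cannot tell you whether a weakened barrier will release whole cells. It takes experimental evidence from zebrafish, so far limited, to say that it generally does with VPC23019 in this window, and a look at treated heads at 72 hours will show it.

Plan production with VPC23019 at 50 µM from 48 to 72 hours. Confirm brain bleeding against vehicle siblings on the first plate. The main risk is that only some embryos bleed, so use that rate to decide how many to treat for 200.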